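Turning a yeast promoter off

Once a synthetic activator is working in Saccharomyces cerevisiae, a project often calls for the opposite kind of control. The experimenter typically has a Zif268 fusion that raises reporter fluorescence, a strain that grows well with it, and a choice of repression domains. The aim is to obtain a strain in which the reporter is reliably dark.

Most people would first keep Zif268 and exchange the activation domain for Tup1 or the Sin3 C-terminus. Either fusion can prevent usable colonies from forming, even when moderately expressed from a centromeric plasmid. Zif268 has a short recognition site, and a corepressor delivered to chance matches probably silences genes that the cell needs. Instead, attach Tup1 to TetR through a nuclear localisation linker, and give the target promoter four tet operators. This combination represses strongly and leaves colony growth normal. The supporting observations are few, so confirm growth in your own strain.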